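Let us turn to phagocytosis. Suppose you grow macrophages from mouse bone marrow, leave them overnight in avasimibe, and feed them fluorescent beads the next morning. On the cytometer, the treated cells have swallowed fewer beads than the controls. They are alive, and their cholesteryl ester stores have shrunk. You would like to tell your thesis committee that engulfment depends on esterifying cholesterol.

You can't say that yet. In activated human CD4+ T cells, avasimibe also suppresses glucosylceramide synthase, shifting lipids about as much as the synthase inhibitor D-PDMP. Your macrophages may differ, so look for falling hexosylceramide and possibly rising ceramide in their plasma membranes. Then repeat the feeding with pactimibe, matched for ester loss, and separately with eliglustat, which selectively blocks the synthase. If only eliglustat mimics avasimibe, suspect the synthase. If only pactimibe does, leaving sphingolipids alone, favour esterification. Would matching D-PDMP suffice? No, because it has off-target effects too.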